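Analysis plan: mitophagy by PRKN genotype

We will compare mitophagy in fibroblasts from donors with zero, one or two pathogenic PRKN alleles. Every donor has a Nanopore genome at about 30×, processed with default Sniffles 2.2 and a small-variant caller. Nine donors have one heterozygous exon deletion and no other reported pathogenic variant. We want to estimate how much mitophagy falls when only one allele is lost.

The usual approach is to assign groups by counting called variants, but this can place donors with two damaged alleles among the carriers and exaggerate the effect of losing one. Sniffles can call one deletion correctly while discarding a larger one on the other allele. Above 50 kb, it requires a deletion's central depth to be below about 0.66 of flanking depth. A heterozygous deletion is expected at 0.5, so uneven coverage can push it over the limit.

The nine donors will therefore remain undetermined until these steps are complete. Controls will receive the same checks.

1. We will plot binned depth across PRKN and a few megabases on either side, whatever the calls show. Bins will be wide enough that noise in normal regions cannot mimic a 50% shift. Copy number is 2 × local depth / diploid baseline. Depth ratios near 0.5, 1.5 and 2 suggest heterozygous deletion, duplication and triplication.

2. We will rerun Sniffles with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare outputs. These permissive settings can recover a lost deletion, but each new call will need support from depth and junction reads.

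3. We will assess large gains by depth or optical genome mapping, because they can remain uncalled after tuning and realignment. Calls will count only if their boundaries match the depth changes.

4. We will phase any two variants, which MLPA cannot do. Where reads cannot link them, we will use optical mapping, aiming for over 100× coverage and a molecule N50 above 230 kb. Exact breakpoints will come from sequencing.

A donor with one deletion will enter the carrier group only if the remaining exons have normal dosage and neither relaxed nor small-variant calling finds a credible second variant. Unresolved donors will be excluded from the main comparison. Evidence for these settings is limited and their error rates are unknown, so we will first test the pipeline on known positives.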